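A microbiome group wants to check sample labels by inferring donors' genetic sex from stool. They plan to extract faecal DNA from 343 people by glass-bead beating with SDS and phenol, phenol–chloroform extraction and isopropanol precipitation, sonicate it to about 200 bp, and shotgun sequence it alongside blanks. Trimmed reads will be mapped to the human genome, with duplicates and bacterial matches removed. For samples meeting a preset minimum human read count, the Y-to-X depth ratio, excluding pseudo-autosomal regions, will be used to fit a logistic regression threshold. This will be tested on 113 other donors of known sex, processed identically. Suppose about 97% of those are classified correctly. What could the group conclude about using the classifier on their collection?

Your extraction could recover human sequences unevenly, shifting the Y-to-X ratio. To matter, though, it would have to nearly erase male Y signal or create it in females. Bead beating and phenol extraction have no such chromosome selectivity, and modest recovery or mapping biases are shared by the training and test samples. Any harm they do is already counted in the 97%. They would become a concern only if you moved the threshold to another protocol.

What might not carry over is human DNA content, since sparse reads make Y counts noisy and contamination more influential. Your preset minimum applies to both sets, however, so the test represents the samples you will actually classify, provided the donors and storage are broadly comparable.

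You can conclude that the classifier is suitable for checking labels in identically processed samples that meet the read minimum. Expect about 97% accuracy, with a rough 95% interval of 92–99% if all 113 qualified. Treat a mismatch as a reason to recheck the sample, because around three per hundred correctly labelled samples will be flagged, and these could outnumber real mix-ups. Samples below the minimum remain unclassified, and swaps between donors of the same sex will go undetected.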